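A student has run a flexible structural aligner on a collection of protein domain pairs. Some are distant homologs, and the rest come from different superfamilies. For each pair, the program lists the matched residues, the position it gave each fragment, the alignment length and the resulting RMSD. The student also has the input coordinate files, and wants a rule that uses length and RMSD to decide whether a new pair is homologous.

**1. Which output should the student build on, and why?**

The student should keep the residue matches and discard the fragment placements. Unrelated domains share similar short pieces, so placing each piece separately gives decoys low RMSDs too, even when bends are limited or penalized. One rigid superposition preserves the differences in overall arrangement.

**2. How is the replacement RMSD calculated?**

Read the N matched Cα pairs from the input files and center each set, giving column vectors aᵢ and bᵢ. Take the singular value decomposition Σbᵢaᵢᵀ = USVᵀ and set R = V diag(1, 1, det(VUᵀ)) Uᵀ. Then RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N). Keep every pair, because badly fitting matches help expose decoys.

**3. How does this become a decision rule?**

Call a pair homologous when RMSD − mN falls below a threshold. Tune m and the threshold on training pairs to reject the most decoys at the required sensitivity, then test on held-out superfamilies. Inspect hinged proteins individually, and do not assume the rule rejects unrelated domains that share a fold.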